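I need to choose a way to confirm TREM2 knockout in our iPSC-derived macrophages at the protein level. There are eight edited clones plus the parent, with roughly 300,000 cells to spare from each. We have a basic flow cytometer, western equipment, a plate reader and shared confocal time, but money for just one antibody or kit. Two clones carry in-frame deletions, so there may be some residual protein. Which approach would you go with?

I'd buy a human TREM2 sandwich ELISA that recognizes the ectodomain and is compatible with lysates. It gives you the best chance of quantifying residual protein from so few cells.

Plate each line in duplicate, collect medium after 48 hours, and lyse each well in about 100 µL with protease inhibitors. Assay both fractions, normalize to total cell protein, and dilute the parent to establish your detection limit. Lysate signal with little shed TREM2 suggests a retained mutant.

Check the epitopes with the supplier first, because an in-frame deletion could destroy one and mimic a knockout. If they overlap, choose a western with a knockout-validated C-terminal antibody. Flow is better only if surface expression is your main question. Either way, favor protein-negative frameshift clones for experiments.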